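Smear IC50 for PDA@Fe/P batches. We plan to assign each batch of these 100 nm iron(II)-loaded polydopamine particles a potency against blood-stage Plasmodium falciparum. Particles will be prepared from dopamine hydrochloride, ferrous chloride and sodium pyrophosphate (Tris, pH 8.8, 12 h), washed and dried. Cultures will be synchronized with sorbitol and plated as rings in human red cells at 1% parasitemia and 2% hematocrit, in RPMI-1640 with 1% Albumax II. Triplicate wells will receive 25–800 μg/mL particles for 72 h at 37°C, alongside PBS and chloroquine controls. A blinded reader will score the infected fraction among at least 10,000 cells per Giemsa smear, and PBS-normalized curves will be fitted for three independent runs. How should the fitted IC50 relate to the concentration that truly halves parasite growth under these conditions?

A Giemsa smear measures the proportion of red cells carrying parasites. Over 72 h, synchronized rings mature, reinvade once and reach the next trophozoite stage, so impaired development or invasion lowers that proportion relative to PBS. Parasites are identified directly by their chromatin and cytoplasm, which distinguish them from dark particle deposits.

Could released iron lyse the host cells and imitate inhibition? Losing infected and uninfected cells alike leaves the infected fraction unchanged. With about 99 uninfected cells per infected cell at plating, lysis would have to be extensive to restrict reinvasion, which is unlikely with washed polydopamine particles whose iron is largely bound by catechols and pyrophosphate. Preferential destruction of infected cells would be a real reduction in parasite growth.

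The fitted IC50 should therefore approximate the concentration that truly halves growth under these conditions, provided the doses bracket it. At roughly 5% control parasitemia, 10,000 cells yield about 500 parasites, giving counting errors near 4–6% per smear down to half-maximal growth. Each batch can be assigned its mean IC50 with the spread across the three runs.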